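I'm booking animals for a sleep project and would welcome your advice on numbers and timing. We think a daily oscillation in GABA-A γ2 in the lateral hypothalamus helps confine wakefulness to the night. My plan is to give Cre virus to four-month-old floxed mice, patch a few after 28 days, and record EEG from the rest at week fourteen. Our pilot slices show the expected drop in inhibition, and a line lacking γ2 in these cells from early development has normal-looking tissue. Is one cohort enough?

You need additional mice for histology and a different genotype for the central question. Removing γ2 from adult neurons can leave them overactive at day 28 but dead by weeks eight to twelve, so your EEG might describe a lesion. Your developmental line may have compensated and cannot vouch for adults. The evidence is mostly qualitative and comes from the paraventricular nucleus, so check your region directly.

Write down what losing these neurons would do to sleep. Then budget tissue for weeks four, eight, twelve and fourteen, with Cre-injected wild types as toxicity controls. Assess cleaved caspase-3 and count neurons without relying on the viral label. Begin EEG within the first month, and compare when sleep changes with when cells die.

Deletion also removes much of the inhibition along with its oscillation. To isolate the oscillation, breed floxed mice carrying a Cre-activated, constantly expressed γ2 copy, and inject them as adults. Interpret their sleep only after showing level, near-normal protein at four clock times, retained currents that match between day and night, and intact neurons at week fourteen.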